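An assay that responds to one local feature counts only the forms that display it.

Glycan chemists detect terminal galactose by seeing whether an enzyme trims a sugar chain. Some zebrafish egg chains carry a galactose-on-galactose cap that the standard bovine enzyme leaves intact, so they are recorded as lacking the very sugar they end in.

Virologists infer papillomavirus integration into human DNA when a short stretch of viral sequence loses PCR signal. If the viral genome breaks somewhere else, that stretch survives and the integration goes unrecorded. The chemistry differs, but both tests turn incomplete coverage into a low total.

A worked case follows.

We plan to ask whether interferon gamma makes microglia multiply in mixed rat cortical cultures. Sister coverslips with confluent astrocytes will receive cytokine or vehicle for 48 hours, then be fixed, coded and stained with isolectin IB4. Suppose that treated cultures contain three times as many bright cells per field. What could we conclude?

Here too, one test must cover several forms, and anything moving into its range will look newly made. IB4 is the enzyme or PCR target, while ramified microglia are the capped chains or outlying breaks. Vehicle cultures are probably undercounted most, so activation alone could give this rise. It would not establish multiplication.

In these cultures, IB4 shows round, activated microglia clearly but can lose ramified ones against the astrocyte layer. Count totals with Iba1 (starting at 1:800) or CD11b (1:50), including every positive cell body with a nucleus in at least ten random fields. Report round IB4-bright cells separately, as a fraction of that total. A higher fraction with an unchanged total would indicate rounding, and only a higher total would show more microglia.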